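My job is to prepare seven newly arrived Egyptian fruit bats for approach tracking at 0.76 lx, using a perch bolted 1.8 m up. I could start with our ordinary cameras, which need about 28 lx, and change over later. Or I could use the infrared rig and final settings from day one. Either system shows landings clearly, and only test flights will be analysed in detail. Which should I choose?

Mixing footage from two systems looks untidy, but it can't affect an analysis confined to test flights. What the choice really changes is how much the animals can perceive while the task is still strange to them. Once a place is known, memory can fill gaps in the senses. On the first day there is no memory to do that.

With the infrared rig, my bats would have to locate the perch in near darkness. They echolocate, but they probably take in a new space by eye. The evidence is slim, yet I could easily spend 100 trials on each, qualify nobody, and blame the batch.

So I'll start with the ordinary cameras, because these bats may fail to learn a location in dim light that they can fly to once they know it. At 28 lx I'll let them find the food freely, then vary the release point, with three minutes of rest after landings, until each reaches 80% on two successive days. Then I'll go to 0.76 lx with the layout untouched. I expect more circling, so landings after several approaches will count. Tracking starts when each bat has met the criterion again, at its own pace.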